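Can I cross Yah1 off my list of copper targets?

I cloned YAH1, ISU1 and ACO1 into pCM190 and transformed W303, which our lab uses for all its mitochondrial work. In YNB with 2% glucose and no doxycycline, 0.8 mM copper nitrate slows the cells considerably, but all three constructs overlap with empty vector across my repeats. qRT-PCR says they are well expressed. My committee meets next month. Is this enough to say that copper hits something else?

**Best answer**

No, because W303 can give exactly this result with a real target. Its Hap1 regulator is functional, and its mitochondria may already have more ferredoxin activity than they need.

Put your plasmids into BY4741, which is mildly compromised by a HAP1 mutation. Find a copper dose giving roughly seven-hour doublings with empty vector, then compare ln(2)/doubling time, with and without copper, over at least three independent experiments. Good protection by Yah1 can roughly double the growth rate in copper.

Include BY4741 complemented with HAP1. Expect the protection to fade, and don't discard Yah1 if it does. That control is worth doing yourself, since the strain effect is thinly documented and its cause hasn't been established.

You can also get an answer in W303 by testing a weakened yah1 allele at a dose the parent almost ignores. Just don't reach for a sod2 deletion, where extra ferredoxin can worsen copper sensitivity, or a methionine sulfoxide reductase mutant, where protection can vanish.

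Finally, measure iron-55 loss from the immunoprecipitated proteins. A neighbor like Isu1 can help growth without being what copper damages.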